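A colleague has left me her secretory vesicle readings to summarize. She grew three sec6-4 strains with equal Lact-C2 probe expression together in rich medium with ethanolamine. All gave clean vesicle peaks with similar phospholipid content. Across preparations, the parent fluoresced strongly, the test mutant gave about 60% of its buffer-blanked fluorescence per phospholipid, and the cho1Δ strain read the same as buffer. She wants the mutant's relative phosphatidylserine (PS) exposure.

Vesicles can carry Lact-C2 fluorescence even without PS, especially after growth in synthetic medium, and then a direct ratio understates the loss. Here, though, the cho1Δ vesicles contain no PS, came from the same medium with the same probe, and read no higher than buffer. There is no appreciable background left to remove.

I'll divide mutant by parent fluorescence per phospholipid for each preparation, as usual, and give the mean with its uncertainty. By this assay, the mutant exposes about 60% as much PS as its parent.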